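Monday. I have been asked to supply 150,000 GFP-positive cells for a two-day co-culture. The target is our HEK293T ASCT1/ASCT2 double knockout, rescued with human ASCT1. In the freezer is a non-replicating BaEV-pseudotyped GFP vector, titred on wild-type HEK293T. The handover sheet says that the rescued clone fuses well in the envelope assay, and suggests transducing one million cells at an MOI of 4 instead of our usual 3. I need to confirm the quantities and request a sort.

If I simply signed off on this, I would promise a nearly all-green culture and might collect only a thousand or so cells. The titre was set by ASCT2, which this clone lacks. With human ASCT1 alone, I should expect BaEV entry to be lower by something like a thousandfold. The fusion result does not reassure me, because ASCT1 can fuse cells well and still let in very little vector.

First I will ask whether BaEV is needed at all. A tracking dye should last for two days, and VSV-G would do if they want GFP itself.

If they do need BaEV, I will pilot MOIs of 1, 4 and 10 on this very clone, on the parental line and on the unrescued knockout. Any spinoculation goes on all three, as it can lift background to about the level of my signal. It will only gain me severalfold anyway. I want around 100 positive events, so I will set acquisition to several hundred thousand cells.

Next I will subtract the unrescued knockout's positive fraction to get f, then calculate r = −ln(1 − f)/MOI. For any dose between 1 and 10, I can use f = 1 − exp(−r × MOI). I will not trust it outside that interval.

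The sort request follows from 150,000/(f × recovery). Taking f = 0.002 and 50% recovery purely for planning, that is 150 million cells, or 150 times what the sheet proposes.

Should the real figure exceed our vector stock or sorter time, I will push for the dye, or collect a few thousand cells and expand them. I would then stain for both transporters, in case I have picked out atypical cells.

My thousandfold estimate is loosely established and clones differ, so I will promise no date until I have the pilot.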